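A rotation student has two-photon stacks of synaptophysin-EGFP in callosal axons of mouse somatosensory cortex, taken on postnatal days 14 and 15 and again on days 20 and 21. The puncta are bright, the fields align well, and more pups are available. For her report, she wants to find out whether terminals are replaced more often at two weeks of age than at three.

**1. The usual analysis pairs puncta on consecutive days, but it exaggerates replacement here. Why?**

Young puncta change position, split and merge on a scale of minutes. A survivor that has moved is recorded as both eliminated and newly formed. Travel lessens with age, so her earlier pair of stacks probably suffers more, which could create an apparent developmental decline.

**2. Would analyzing only puncta wider than 2.5 µm solve this?**

No. Large puncta move less often, but roughly a tenth may still move within a few minutes. That estimate rests on little evidence, and the resulting daily bias is unknown, so she should measure mobility in both size classes herself.

**3. What should go in her report?**

From identical volumes and detection settings, she should obtain densities (count/volume) and present 100 × (D₂ − D₁)/D₁ as net change. In additional pups at both ages, she should capture stacks twice a minute for up to 30 minutes, then quantify moving fractions, speeds, splits and merges. Neither measurement should be presented as a daily replacement rate.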